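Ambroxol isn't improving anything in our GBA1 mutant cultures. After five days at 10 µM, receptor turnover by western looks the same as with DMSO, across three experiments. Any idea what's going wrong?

My best bet is that receptor turnover isn't sensitive to what ambroxol changes, since it sits well downstream of GCase. I'd consider these causes in order.

1. There may be little defect to rescue. Compare untreated mutant and control cells, with 100 nM bafilomycin during the chase to confirm that turnover is lysosomal. If the genotypes overlap, change the readout. Storage defects can spare some receptors and be absent in progenitors, hiding any rescue. To see whether that applies to GBA1, test two receptors with different entry routes in differentiated cells, such as EGFR and the lipid raft protein CAR (coxsackievirus and adenovirus receptor).
2. Exposure may be too low. Try 10, 30 and 60 µM for five days, refreshing at each feed and checking viability. Ambroxol is a weak base, so high doses can themselves disturb lysosomes.
3. Your allele may respond poorly. Chaperoning needs protein that can fold, so N370S generally responds, L444P is more variable, and null alleles cannot.
4. Downstream recovery may take longer. If GCase rises, extend treatment to 10 to 14 days.

The quickest way to separate these is to measure GCase activity across that dose series, using 4-MU-glucoside with taurocholate at about pH 5.4 and a conduritol B epoxide blank. Wash the cells well before lysis, because residual ambroxol can inhibit the enzyme, and blot the same lysates for GCase.

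If activity rises, the drug is working, and glucosylsphingosine is a better next readout. If neither activity nor protein rises, use recombinant GCase or wild-type GBA1 expression to test whether turnover can be rescued at all.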